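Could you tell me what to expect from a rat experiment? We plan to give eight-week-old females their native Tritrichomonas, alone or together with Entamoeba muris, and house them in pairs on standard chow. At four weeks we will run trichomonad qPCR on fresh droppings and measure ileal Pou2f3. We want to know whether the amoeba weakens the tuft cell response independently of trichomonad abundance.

Your estimate of a resident population comes from the material that leaves it. Departures need not be proportional to the numbers staying behind, particularly if some residents keep close to a surface, so a population can shrink with little change in its output.

Here the output is the droppings, and the residents live in the cecum. If the amoeba displaces some of them, you could see lower Pou2f3 beside steady fecal copies. You would then credit it with an effect independent of abundance, when there were simply fewer trichomonads.

For rats this is only a suspicion. In C57BL/6J mice, however, this co-infection can lower cecal Tritrichomonas while leaving fecal copies unchanged, possibly because feces underrepresent protists associated with mucus. It is the cecal burden that tracks ileal tuft transcripts.

So take cecal contents from every rat when you take the ileum, and include uninfected controls. Extract about 150 mg, quantify ribosomal DNA copies, and plot Pou2f3 against cecal and fecal values separately. Don't substitute ileal qPCR, which is unreliable in mice, or cecal succinate, which can stay high as the response weakens. If burden is the explanation, both colonized groups should fall along one cecal line. Consider suppression or altered metabolism if they separate at comparable burdens.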